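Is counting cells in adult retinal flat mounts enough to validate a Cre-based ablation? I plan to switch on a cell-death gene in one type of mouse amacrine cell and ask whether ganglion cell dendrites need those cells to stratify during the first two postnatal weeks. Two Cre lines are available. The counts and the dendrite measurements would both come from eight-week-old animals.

No, you need to know what remains while the dendrites stratify. In fly T4 neurons, hid ablation leaves substantial dendritic signal for days, and drivers that look equally effective in adults differ greatly earlier. Your system's timing needs its own measurement. During those two weeks, label the amacrine processes independently of Cre, divide their mean signal by a neuropil counterstain at matched position and depth, and compare with same-age controls. Choose the line leaving least while preserving retinal structure. If much persists throughout, draw no conclusion from unchanged stratification.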